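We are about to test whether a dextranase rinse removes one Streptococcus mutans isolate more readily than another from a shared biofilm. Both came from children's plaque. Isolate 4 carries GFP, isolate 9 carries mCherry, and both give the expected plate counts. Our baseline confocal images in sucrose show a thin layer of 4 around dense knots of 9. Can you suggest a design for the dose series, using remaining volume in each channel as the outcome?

Build isolate 4 with mCherry and isolate 9 with GFP, and examine all four labeled strains as single-strain biofilms before dosing anything. Knots may respond to a rinse differently from a thin layer, and an mCherry construct can create them in one isolate while doing nothing visible to another. Expected plate counts would not reveal that. Little is known about its frequency, so your own images must decide.

Include the two unlabeled parents, counterstain everything with one dye in a free channel, and acquire at least five stacks per sample in each of three independent runs. A strain fails if its form, coverage, knot size or thickness consistently falls outside its parent's replicate variation. Should red 9 alone fail, proceed with red 4 and green 9. Should none fail, carry both color arrangements forward. Without a usable pair, replace the vector or reporter.

Then inoculate 1:1 and apply vehicle or a twofold dextranase series. Express each isolate's remaining volume per area relative to the same strain in the vehicle-treated mixture.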